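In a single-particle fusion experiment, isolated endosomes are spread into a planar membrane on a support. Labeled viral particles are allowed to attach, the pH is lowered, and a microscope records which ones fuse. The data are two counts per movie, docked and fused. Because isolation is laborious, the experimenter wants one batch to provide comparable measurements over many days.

Hold the batch at 4 °C, unfrozen, for at most two weeks. To see why, write fused = docked × p, where p is fusion probability. Docking requires accessible binding sites, whereas p also depends on a properly assembled bilayer. Storage at −80 °C can preserve binding yet yield misshapen membranes, sending p toward zero with docking unchanged. Refrigeration leaves roughly three-quarters of p after a fortnight. Since docking reveals neither loss, measure control fused/docked and inspect smoothness each session. These checks also test your own system, as evidence is confined to Lassa pseudovirions.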